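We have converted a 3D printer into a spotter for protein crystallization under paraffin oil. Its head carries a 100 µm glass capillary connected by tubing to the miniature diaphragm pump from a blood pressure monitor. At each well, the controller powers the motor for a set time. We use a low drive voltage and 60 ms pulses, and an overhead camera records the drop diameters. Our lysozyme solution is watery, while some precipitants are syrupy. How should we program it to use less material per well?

Your motor starts from rest at every well, so part of each pulse goes into spinning up and pressurizing the tubing. Nothing emerges until the meniscus gives way. At low voltage that moment probably comes late and inconsistently, and turning the drive down further is likely to raise your smallest dependable volume.

Run the pump at its full rated voltage and try 10 ms. Spot several drops into oil, image them against a scale while they are spherical, and compute V = πd³/6. Remove 1–2 ms per round until wells are missed or sizes scatter sharply, then program the shortest duration that worked consistently. If 10 ms delivers nothing, work upward instead. Back off the voltage if you see jets.

A minimum about half that at low drive is plausible, but support is limited and your pump needs its own sweep. Calibrate every solution separately. Syrupy precipitants may dispense only at full drive, with minimum volumes a few times larger. Confirm each setting on a fresh row before running a plate.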